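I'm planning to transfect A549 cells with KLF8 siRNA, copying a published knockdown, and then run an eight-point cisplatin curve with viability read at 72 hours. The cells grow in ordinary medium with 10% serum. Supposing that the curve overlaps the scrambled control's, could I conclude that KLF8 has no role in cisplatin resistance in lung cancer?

You would be interpreting a failed response to removing something whose presence rests on a citation. Taking away what was barely there usually changes nothing, however much it matters elsewhere.

That is the likely position here. Despite the published knockdown, untreated A549 has KLF8 mRNA at no more than about half a part per million. Overlapping curves could make you abandon a gene that matters in other tumours, so no, the conclusion wouldn't follow.

Choose a line using control samples from several unrelated RNA-seq studies, passing over any consistently below one part per million. Before transfecting, require clear expression in your stock, by raw Ct against the housekeeping gene TBP and a validated antibody. Include cisplatin-treated cells, since a stimulus can induce a silent gene. Keep A549 only if it convincingly expresses KLF8 under those assay conditions.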